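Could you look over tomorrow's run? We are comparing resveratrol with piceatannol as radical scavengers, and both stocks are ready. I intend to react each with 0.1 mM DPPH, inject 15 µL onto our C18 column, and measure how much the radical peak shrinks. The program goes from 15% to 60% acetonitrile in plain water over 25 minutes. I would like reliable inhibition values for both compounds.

Water-rich gradients reduce DPPH during separation, so at 0.1 mM even your control may show no radical. Begin tomorrow by injecting DPPH alone, from 0.5 to 3 mM in 0.5 mM increments, with that same program and volume. Divide the radical's 517 nm area by the 330 nm area of the earlier, reduced peak. Work above the concentration where this ratio flattens, provided the detector is not saturating, and scale up both antioxidants to match. Expect to need roughly 2.5 mM, though that estimate comes from one system and your series should decide.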